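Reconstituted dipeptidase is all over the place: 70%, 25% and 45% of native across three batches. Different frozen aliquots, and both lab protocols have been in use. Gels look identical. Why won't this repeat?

My first suspect is the use of two protocols, though three batches can't separate that from aliquot history. Identical gels say little, because SDS-PAGE shows neither folding nor metal content.

Check which protocol each batch had, comparing chelator type and exposure, time spent metal-free, chelator removal and final metal concentration. Then split one thawed aliquot and run both protocols in duplicate with the same buffers. Include a mock treatment, and compare activity per milligram of recovered protein.

If the protocols differ, adopt the better one. EDTA and phenanthroline aren't always equally reversible, though this varies, so if the protocols use different chelators, check by swapping only that. If the protocols agree, assay the other aliquots untreated for freezing damage, and switch to single-use, snap-frozen portions. If even the duplicates scatter, suspect chelator carryover, so add a second desalting step and titrate the metal, since excess can inhibit too.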